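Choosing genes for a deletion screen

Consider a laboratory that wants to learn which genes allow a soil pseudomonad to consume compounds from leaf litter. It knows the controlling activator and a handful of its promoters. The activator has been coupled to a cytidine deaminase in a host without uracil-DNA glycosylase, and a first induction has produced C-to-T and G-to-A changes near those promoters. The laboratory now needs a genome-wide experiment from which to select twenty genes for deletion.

A shortlist can include only genes whose promoters were detectably edited at harvest, so timing is the first decision. It is tempting to induce for a week, reasoning that inherited changes can only accumulate. In practice, the edited share of a culture can reach a maximum after about a day and then shrink at all the promoters followed, even with fresh inducer and small dilutions.

The probable cause, which has not been proved, is that edited cells are outgrown. Even a neutral edit is lost if it shares a chromosome with harmful ones. In the absence of new editing, a growth deficit s multiplies the odds of carrying an edit by 2^(−sg) over g generations. A 10% deficit would halve the odds in ten generations, enough to hide a marginal target.

The procedure is as follows.

1. Check that the deaminase is attached by a short linker at the end away from the DNA-binding domain.
2. Grow three independent cultures and the controls to an OD600 of about 1.0, and induce them. Make a fivefold dilution into fresh inducer every 12 hours.
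3. Store a pellet at each dilution for three days. Track the most edited base of several strong and weak known promoters by Sanger sequencing.
4. Select the time at which editing is highest. Use 24 hours if no pilot is possible, remembering that the optimum may shift with host, enzyme and growth conditions.
5. Sequence those genomes at about 100-fold coverage. Retain variants common to the three cultures, discard those in parent, empty-vector and deaminase-only controls, and distrust sites that recur with unrelated regulators.
6. Look for a motif within 100 bases on either side of promoter edits, and test candidates in a binding assay.

Choose deletions by confirmed binding and plausible function. Editing percentages do not measure affinity and should not set the ranking.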